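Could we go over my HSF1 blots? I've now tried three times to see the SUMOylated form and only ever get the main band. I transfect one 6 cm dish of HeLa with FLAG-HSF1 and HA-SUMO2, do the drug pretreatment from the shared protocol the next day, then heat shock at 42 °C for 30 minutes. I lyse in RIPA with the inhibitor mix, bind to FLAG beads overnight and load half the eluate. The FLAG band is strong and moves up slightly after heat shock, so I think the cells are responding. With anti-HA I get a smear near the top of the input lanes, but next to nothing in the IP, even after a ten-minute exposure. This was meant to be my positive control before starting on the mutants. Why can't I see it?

My best bet is that HSF1 loses its SUMO during lysis and the overnight IP. SUMO proteases can remain active in RIPA, and standard inhibitor cocktails do not block them well. Check whether your mix contains N-ethylmaleimide (NEM). The small upward shift fits phosphorylation and suggests the heat shock worked, whereas SUMO adds an apparent 15 to 20 kDa.

1. Protect the conjugate. Immediately after heat shock, lyse in 150 µl of buffer containing 1% SDS and 20 mM freshly dissolved NEM. Heat at 95 °C for ten minutes, sonicate, and dilute tenfold in 1% Triton buffer with NEM. Clear and bind to FLAG beads for two hours, without DTT.

2. Check what the pretreatment drug is. A SUMO E1 inhibitor such as TAK-981 or ML-792 would suppress the modification, although your HA smear argues against a complete block. Include a vehicle control.

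3. Use more material, since only a small fraction of HSF1 is modified. Take a 10 cm dish per condition, double the lysis volume, and load most of the eluate for HA, keeping a tenth for FLAG.

Run wild type with and without heat shock, plus heated K298R if you have it, as this removes the main acceptor site. Add a dish without FLAG-HSF1 for background, and one processed your old way to test whether handling was the problem. Look for an HA band around 100 kDa or a little higher that drops with K298R. The input smear only shows that some cellular conjugates survived.

If it is still blank, cotransfect Ubc9 and compare 15, 30 and 60 minutes of heat shock. My fallback would be His-SUMO2, a nickel pulldown in 6 M guanidine and a FLAG blot.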